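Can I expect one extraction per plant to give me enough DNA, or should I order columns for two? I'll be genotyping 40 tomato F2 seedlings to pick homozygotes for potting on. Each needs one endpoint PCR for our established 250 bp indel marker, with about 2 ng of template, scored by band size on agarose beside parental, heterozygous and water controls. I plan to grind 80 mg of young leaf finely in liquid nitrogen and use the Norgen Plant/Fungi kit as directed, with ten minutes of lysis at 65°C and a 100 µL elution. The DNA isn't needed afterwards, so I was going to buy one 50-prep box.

One PCR needs about 2 ng, and 80 mg of finely ground young tomato leaf should give DNA on the order of micrograms. Even a very poor recovery of 200 ng would leave 2 ng per microlitre in the 100 µL eluate, enough for a hundred reactions. Yield would have to collapse almost completely before it limited the genotyping.

Might the seedlings differ from the controls in some way that changes the score? Their DNA concentrations will vary, and the control DNA may be cleaner. That would affect band brightness, but the call depends on band position, which modest differences in template amount will not move. Grinding may also shear some samples more than others, yet the fragments will remain far longer than a 250 bp target.

What about the phenolics and polysaccharides in tomato leaves? They can inhibit PCR, but young tissue, column purification and the tiny volume of eluate required all work in your favour. An inhibited reaction would also show up as a weak or blank lane, so it is unlikely to pass for a genotype. A second identical extraction from the same plant would probably carry the same compounds anyway.

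The mistake that would cost you something is potting on a heterozygote because only one allele showed. Could 2 ng be too little to sample both? With a haploid genome of roughly one picogram, it contains about two thousand copies of the locus, so chance dropout is not a realistic concern. Unequal amplification or poor band separation would be properties of the assay, and you have an established marker with a heterozygous control running alongside. The water control covers contaminated PCR reagents.

That leaves the occasional dropped tube or clogged column. Forty plants leave ten spare preps, or seven if you also need to extract both parents and the heterozygote afresh, and the seedlings will still be there to sample.

Buy the one 50-prep box and do a single extraction per plant, as you planned.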